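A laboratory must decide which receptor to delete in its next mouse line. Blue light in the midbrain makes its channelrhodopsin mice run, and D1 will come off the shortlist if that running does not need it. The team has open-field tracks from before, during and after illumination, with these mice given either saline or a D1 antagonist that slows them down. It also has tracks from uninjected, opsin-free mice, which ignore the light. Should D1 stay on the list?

**Most people would first check whether drugged opsin mice still accelerate. Why is that insufficient?**

The antagonist may make light itself provoke movement, disguising a successful blockade. Uninjected controls cannot reveal this.

**What would show that the evoked running survives?**

Test both groups under saline and antagonist with identical illumination. Calculate light-on minus baseline distance per minute. Under the antagonist, the mean opsin change minus the mean control change needs a confidence interval above zero.

**Can D1 be dropped now?**

No. Without drugged controls, its role is unresolved, so it stays.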